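Dear student,

A mouse geneticist would naturally assume that Ucp1-CreERT2, a tool for deleting genes in brown fat, acts nowhere else, since the usual organs test clean. Yet it also acts in a few cells of the brain's choroid plexus, which hardly anyone dissects.

Likewise, microbiologists read one PCR band pattern as Listeria serotype 1/2b, although some strains of other serotypes, having lost or gained marker genes, give the same bands on every repeat. Both signatures seem exclusive only until someone looks more widely.

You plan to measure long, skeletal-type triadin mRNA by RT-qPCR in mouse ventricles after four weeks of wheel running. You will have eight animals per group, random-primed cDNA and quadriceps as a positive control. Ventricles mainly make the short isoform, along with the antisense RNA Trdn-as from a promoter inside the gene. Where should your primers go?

You too need one feature to identify one thing, and your control vouches for it in another tissue. Any unsurveyed bearer of that feature will join your total.

The far 3′ exons are the tempting signature, and heart holds the exception. There the Trdn-as promoter also fires in the sense direction, making a non-coding RNA whose unannotated first exon splices onto those exons. As with Listeria, the PCR products are indistinguishable. You should expect an inflated baseline, which could hide an induction by exercise.

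So put the forward primer upstream of the internal promoter. Amplify from the last shared sequence, around exon 8, into the first skeletal-specific exons, around 9–10, excluding the cardiac-specific end. Require a spliced product, because the antisense RNA reaches exon 8. This junction also detects the intermediate isoform TRISK51, so add long-range PCR before claiming full-length TRISK95.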